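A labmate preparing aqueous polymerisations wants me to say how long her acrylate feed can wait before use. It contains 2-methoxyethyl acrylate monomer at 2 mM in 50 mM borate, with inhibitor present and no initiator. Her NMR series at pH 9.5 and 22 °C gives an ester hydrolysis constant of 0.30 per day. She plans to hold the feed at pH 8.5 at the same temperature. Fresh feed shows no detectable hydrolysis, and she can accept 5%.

I'll recommend using the feed within a day and a half, based on the normal tenfold drop in rate per pH unit. At pH 8.5, that makes k = 0.030 per day. The time to 5% loss is −ln(0.95)/0.030, or 1.7 days, which I am rounding down.

I would distrust this calculation for a polymer of 2-(dimethylamino)ethyl acrylate. Acidifying that material buys much less time than bulk hydroxide implies, possibly because each ester is surrounded by amines. Its hydrolysis also starts quickly and then eases, probably as the chain gains carboxylates. It would call for two rates measured at the holding pH.

This bottle, however, contains a dilute, neutral monomer without an amino group. Nothing tethers its ester near amines or newly formed charges, and in this mildly alkaline range hydroxide attack should govern the rate. One first-order constant will do. The acid produced at the limit is just 0.1 mM, well within the borate's capacity. She only needs to verify the pH when making the feed and write the discard time on it.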